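Scoring invasion in the MYC-driven mouse prostate

In Lo-MYC transgenic mice, cribriform prostatic intraepithelial neoplasia (PIN) often loses nearly all of its smooth muscle actin (SMA) sheath, yet usually keeps some basal cells. The sheath can be almost gone without visible invasion, so calling every SMA-poor gland carcinoma risks overcounting cancer.

A possible explanation is that muscle thins before invasion, while basal cells disappear only with frank invasion. This isn't established. Complete focal SMA loss could instead mark invasion already under way, with basal cells left over from the parent gland. Requiring basal loss would then miss early cancer.

The following approach is workable, though not shown to be more accurate. Stain adjacent sections with H&E, for SMA (clone 1A4, 1:1000), and for keratin 5 or p63, using benign glands as positive controls. Use SMA to locate suspect borders, then inspect them for stromal extension and flattened basal cells.

Score cribriform PIN when cells bridge the lumen without entering stroma, even if SMA is nearly absent, but record any complete SMA gaps. Score apparent microinvasion when small buds or nests enter stroma through SMA-free regions, even if basal cells remain. Do not require striking atypia, because these foci are less atypical than PIN. Reserve unequivocal carcinoma for infiltrating glands with no basal cells, confirmed on a deeper section, and expect this category to exclude most microinvasive lesions. Report apparent microinvasion and unequivocal carcinoma separately, so your counts stay usable under either explanation.

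If you want to skip routine basal stains, first code lesions from several mice, including suspected microinvasion. Score them with H&E and SMA, counting any stromal extension as carcinoma. Then rescore blind with basal stains, also requiring basal loss. If the calls agree lesion by lesion, keep basal stains for doubtful foci. Otherwise, keep the stains and both categories. Both explanations predict a lower second count, so the difference cannot tell you which count is right.

This pattern applies to Lo-MYC mice on the FVB background, mainly in the ventral lobe. Hi-MYC mice pass through the same morphological stages faster. The criteria aren't established for other strains, other drivers or human tissue.

The usual approach is right for clear cases. Glands plainly infiltrating fat are carcinoma on H&E alone, and polarized atypical glands with open lumens, smooth contours and intact SMA are PIN. Morphology and SMA also suit comparisons with microinvasion counts defined that way, though these pool transitional and frankly invasive lesions. For SMA-poor cribriform glands, require stromal extension before calling invasion, and add a basal stain before calling it unequivocal.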